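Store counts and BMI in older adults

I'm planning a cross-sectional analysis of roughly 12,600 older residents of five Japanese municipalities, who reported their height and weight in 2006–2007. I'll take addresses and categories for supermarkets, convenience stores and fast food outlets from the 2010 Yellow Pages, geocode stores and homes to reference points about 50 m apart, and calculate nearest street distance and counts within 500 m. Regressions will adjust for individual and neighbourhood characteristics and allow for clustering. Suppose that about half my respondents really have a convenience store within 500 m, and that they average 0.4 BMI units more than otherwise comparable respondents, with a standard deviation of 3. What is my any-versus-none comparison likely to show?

With about 6,300 people in each group and a standard deviation of 3, the standard error of the difference is 3 × √(2/6,300), or about 0.053. If clustering and adjustment doubled the variance, it would be roughly 0.075. A true difference of 0.4 is therefore some five to seven standard errors from zero.

Could the directory list enough stores that were not really there to hide it? Some entries will be wrong, and some stores will have opened or closed between the survey and 2010. These errors should be largely unrelated to respondents' BMI, so they would mix the groups and shrink the difference. However, a false listing changes someone's category only if no real store lies within 500 m, and a missing one matters only if no other is listed. Stores cluster, and replacements tend to open along the same streets. Likewise, 50 m geocoding affects only homes near the boundary.

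As a rough guide, putting 10% of each group in the wrong category would reduce 0.4 to 0.32. Even 20% would leave 0.24, still around three standard errors from zero. Erasing the association would require a directory little better than chance at identifying who lives near a store, which is implausible.

You are likely to see a clear positive association, with BMI roughly 0.3 to 0.4 units higher among those with a nearby store and a 95% confidence interval of about ±0.10 to ±0.15 that excludes zero.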